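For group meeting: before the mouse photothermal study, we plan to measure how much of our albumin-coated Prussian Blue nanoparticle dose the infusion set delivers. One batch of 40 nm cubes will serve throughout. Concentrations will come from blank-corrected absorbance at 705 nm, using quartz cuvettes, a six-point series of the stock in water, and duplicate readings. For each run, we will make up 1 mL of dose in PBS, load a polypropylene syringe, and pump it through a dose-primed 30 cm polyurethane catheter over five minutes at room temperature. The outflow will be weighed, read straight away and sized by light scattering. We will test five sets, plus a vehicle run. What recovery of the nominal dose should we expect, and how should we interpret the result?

The set itself probably takes very little. A 30 cm catheter offers only a few square centimetres of wall, contact is brief, and albumin should limit sticking unless our dose is very dilute. Cubes of 40 nm will not settle in five minutes, and light scattering should reveal substantial aggregation. Priming deals with the empty line, although if the prime comes out of our 1 mL, perhaps 50 to 150 µL will stay behind. Weighing will show that as missing volume.

The weaker link is turning absorbance into concentration. Our standards sit in water, while our dose sits in PBS from the moment we make it up. Prussian Blue is vulnerable at pH 7.4, where hydroxide and phosphate can attack the iron in the lattice and weaken the band at 705 nm. Salt could also alter the spectrum through mild clustering. Albumin may slow both processes, and we can't say whether the effect over our handling time would be negligible or several percent. But any fading would look like particles retained in the set. The vehicle run has no particles to fade, reading promptly cannot undo earlier exposure, and five sets could agree closely while sharing the same bias. We might then raise the mouse dose to compensate for a loss that never happened in the tubing.

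So we will keep back a little of each PBS dose in a quartz cuvette, reading it just after mixing and again alongside the outflow. Against that unpumped portion of the same age, we tentatively expect at least 95% concentration recovery, with recovery of the nominal dose lower by any missing volume and fading. If the outflow reads below the held portion, the set is retaining particles. If they agree but both fall short of nominal, the set is fine and the shortfall arose in preparing or holding the dose in PBS.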